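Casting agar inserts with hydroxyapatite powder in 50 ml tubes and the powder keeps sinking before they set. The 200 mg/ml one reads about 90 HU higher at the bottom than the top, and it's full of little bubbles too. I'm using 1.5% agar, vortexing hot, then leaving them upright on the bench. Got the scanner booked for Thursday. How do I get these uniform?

The agar is staying liquid too long, and vortexing is adding the bubbles. Pour it cooler and set it fast.

- Wet the powder into a smooth paste with some of the recipe's water, sonicate if possible, and warm it to 50 °C.
- Boil the agar in the remaining water, let the bubbles clear, and gently stir in the paste.
- Keep stirring slowly until it reaches about 40 to 45 °C, just above setting.
- Pour down the tube wall, cap, and roll in ice water until it thickens, then chill upright.

If it still settles, try 2% agar or add about 0.2% xanthan, matching this across all inserts and the blank. Cast spares by Tuesday and slice one lengthways to check for sediment. On Thursday, compare top, middle and bottom, aiming for agreement within about 10 HU.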